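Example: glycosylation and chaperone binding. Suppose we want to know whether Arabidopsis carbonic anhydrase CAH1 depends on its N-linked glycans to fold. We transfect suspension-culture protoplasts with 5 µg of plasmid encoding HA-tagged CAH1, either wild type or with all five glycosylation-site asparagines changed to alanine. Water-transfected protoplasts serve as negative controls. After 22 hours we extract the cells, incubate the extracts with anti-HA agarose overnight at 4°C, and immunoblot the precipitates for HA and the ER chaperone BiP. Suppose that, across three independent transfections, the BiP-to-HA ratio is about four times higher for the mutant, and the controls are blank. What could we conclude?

CAH1 enters the ER, where it can fold and leave for the chloroplast, remain with chaperones, aggregate or be degraded. The final ratio measures BiP per recovered HA protein, so exported wild type dilutes the BiP-bound pool. A pure export defect could therefore raise the ratio. However, BiP binds exposed hydrophobic segments, and folded protein merely waiting in the ER should bind little. Fourfold more binding favours incomplete folding.

Some material never reaches the blot. Insoluble aggregates stay in the pellet, degraded protein disappears, and secreted protein remains in the medium. These losses would mostly remove misfolded mutant or mature wild type, understating the difference. Some BiP may dissociate overnight, but both samples receive the same handling, and the blank controls argue against BiP simply sticking to the agarose.

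The substitutions could also disturb folding independently of the glycans. To change the interpretation, they would have to cause most of the extra binding. Glycosylated asparagines usually occupy exposed positions that tolerate substitution, whereas losing every glycan removes both their solubilising effect and access to calnexin and calreticulin. Glycan loss is therefore the likelier cause, although five substitutions leave room for a side-chain contribution.

The result shows that the unglycosylated mutant associates more with BiP, and it supports the conclusion that CAH1 needs its glycans to fold efficiently. It does not mean that four times as much protein is misfolded, or that none folds. Increased BiP binding to wild type made under tunicamycin, or to a mutant altered at the sequons' serines and threonines, would strengthen the attribution.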